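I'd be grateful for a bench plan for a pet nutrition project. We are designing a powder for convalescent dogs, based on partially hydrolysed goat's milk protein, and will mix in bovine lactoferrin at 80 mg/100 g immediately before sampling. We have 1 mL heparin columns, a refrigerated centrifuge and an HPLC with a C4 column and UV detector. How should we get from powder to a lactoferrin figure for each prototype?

The customary route is one extraction in pH 8 phosphate with external calibration, which leaves preparation losses uncorrected. In some partially hydrolysed formulas, it misses around half of the added lactoferrin. Laboratories do not all get the same result, and your powder is a different material, so treat its recovery as unknown until you measure it.

1. For each prototype, weigh six 1 g portions. Add a further 0.8 mg of bovine lactoferrin to three.
2. Suspend each in 11.5 mL of 200 mM phosphate, pH 8, at 40°C. Vortex, then shake for 60 minutes.
3. Centrifuge at 8000g for 20 minutes at 4°C and collect the supernatant, avoiding the fat.
4. Extract the residue again with 11 mL. Pool the supernatants and make up to 25 mL.
5. Load 5 mL onto an equilibrated heparin column. Wash with 10 mL of 200 mM phosphate and elute with 5 mL of 50 mM phosphate containing 1 M NaCl, both at pH 8.
6. Measure by C4 HPLC at 280 nm. For a 1 g portion, the eluate concentration in mg/mL multiplied by 2,500 gives mg/100 g.
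7. Calculate percentage recovery as 100 × (spiked mean − unspiked mean)/80. This figure matters most, because it decides which extraction you use.

Keep the two plain extractions for any prototype giving 90–110%.

For one that falls short, the first thing to try is the buffer that largely prevents the loss in formula: 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, brought to pH 6.0 with phosphoric acid. Repeat the six portions using it in steps 2 and 4, leaving the wash and elution unchanged. Look for recovery to rise, and adopt it for that prototype when it reaches 90–110%.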